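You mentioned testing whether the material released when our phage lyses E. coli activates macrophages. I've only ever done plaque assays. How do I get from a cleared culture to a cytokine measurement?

You put dilutions of the lysate on macrophages, collect their medium and measure TNF by ELISA. I'd use RAW 264.7 cells, ideally borrowed from someone who can show you the culture work.

Record the bacterial count at infection, and keep some cleared culture whole. Spin the rest at 5,000 g for ten minutes and filter at 0.22 µm. Test both, because filtering can remove active debris. Prepare uninfected and sonicated cultures alongside, matched for bacterial number, and freeze aliquots at −80°C.

Seed 50,000 macrophages per well in a 96-well plate in DMEM with 10% serum, and leave overnight at 37°C in 5% CO2. Replace the medium with 200 µL containing tenfold sample dilutions, from 1:100 to 1:1,000,000, in triplicate. Include medium alone, diluted sterile broth and 100 ng/mL LPS, with 50 µg/mL gentamicin throughout to stop surviving bacteria growing.

After six hours, spin at 300 g for five minutes and collect the medium, freezing it if convenient. Run a mouse TNF ELISA kit on it neat and at 1:10, diluting further if needed. LPS should give nanograms per mL.

Use the first run to find dilutions that don't saturate the cells, then repeat with three independent lysates. Expect a strong response, since E. coli sheds LPS anyway. The comparison with uninfected and sonicated cultures tells you what phage lysis changes.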